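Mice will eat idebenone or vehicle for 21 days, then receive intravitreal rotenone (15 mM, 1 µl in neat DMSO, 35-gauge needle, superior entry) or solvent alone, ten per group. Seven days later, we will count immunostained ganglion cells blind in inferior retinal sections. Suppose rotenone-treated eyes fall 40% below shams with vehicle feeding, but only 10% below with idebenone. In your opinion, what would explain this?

Rotenone blocks mitochondrial complex I, reducing ATP production and increasing oxidative stress, to which retinal ganglion cells are especially vulnerable. Idebenone, once reduced by cytosolic enzymes such as NQO1, can deliver electrons directly to complex III and bypass the block. Its reduced form is also an antioxidant.

Could the puncture or neat DMSO account for some of the loss? One microlitre is a sizeable addition to a mouse vitreous of roughly five microlitres, so some local injury is possible. However, the shams receive the same needle, solvent and volume, and the 40% deficit is measured against them. The needle is also fine, and counting in the inferior retina avoids the superior entry wound. To create the apparent rescue, injection injury would have to be consistently worse in one group, and nothing in this design would make it so.

The best explanation is that idebenone protects ganglion cells against rotenone toxicity. Reducing the deficit from 40% to 10% means that about three quarters of the rotenone-induced loss of immunostained cells was prevented at seven days. That estimate should be reported with a confidence interval, using the mouse as the unit of analysis. The result fits complex I bypass, antioxidant action or both, although cell counts cannot apportion the two. The solvent controls and blind counting support the conclusion that pretreatment is neuroprotective in this model.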